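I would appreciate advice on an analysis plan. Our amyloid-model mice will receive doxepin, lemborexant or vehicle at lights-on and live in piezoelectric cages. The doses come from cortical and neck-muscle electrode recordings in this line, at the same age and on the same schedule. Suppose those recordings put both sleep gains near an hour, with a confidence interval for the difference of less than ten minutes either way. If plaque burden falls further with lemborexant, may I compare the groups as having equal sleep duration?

Yes. Trouble arises when doses are matched on piezo readings, which infer sleep from movement and breathing. In amyloid-model mice, those readings can overstate sleep more under high-dose doxepin than under lemborexant, so an apparent match may conceal unequal sleep. Your doses, however, were matched by EEG/EMG under the relevant conditions, with an interval that is narrow relative to the gain. Piezo error played no part in choosing them.

You can run the comparison in the ordinary way.

1. Randomize mice to the three groups, balancing sex and litter. Keep the doses and lights-on schedule used for the electrode recordings, since the match applies to that regimen.
2. Choose the plaque measure and brain regions in advance. Process tissue from all groups together, and have it quantified by someone blind to treatment.
3. Estimate each drug's effect against vehicle, with the mouse as the unit of analysis.
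4. Compare the two drugs directly and give a confidence interval. A significant effect for one and a nonsignificant effect for the other would not by itself show that they differ.
5. Present the existing EEG sleep gains, and the interval for their difference, as the evidence for the match. State the age and recording period they cover.
6. If you include the cage data, call them "piezo-estimated sleep". They are useful for routine monitoring, but do not retune the doses to make those readings agree.

Housing the animals on piezo floors gives you no reason for another round of surgery. If the direct comparison shows fewer plaques under lemborexant, that will not identify the mechanism, because equal totals still allow differences in sleep stages, timing or other drug actions. It will support the claim you want to make, so go ahead as planned and, given that result, conclude that total sleep duration is unlikely to explain the difference.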